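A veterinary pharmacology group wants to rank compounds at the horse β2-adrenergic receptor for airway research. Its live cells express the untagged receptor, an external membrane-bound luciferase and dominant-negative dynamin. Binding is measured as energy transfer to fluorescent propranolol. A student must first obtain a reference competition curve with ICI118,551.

**1. Why is the usual two-hour room-temperature incubation risky?**

Blocking endocytosis leaves receptor delivery running. At β2 receptors, low ICI118,551 concentrations can raise the signal, possibly by adding surface receptors, which makes the fitted IC50 unreliable.

**2. What should the student do instead?**

She should hold the plate on ice for two hours, read it promptly, and fit only a steadily falling curve.

**3. How can she tell whether the horse receptor needs this?**

That is not established, so she should compare both temperatures. A rise above tracer alone that vanishes on ice favors working cold.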